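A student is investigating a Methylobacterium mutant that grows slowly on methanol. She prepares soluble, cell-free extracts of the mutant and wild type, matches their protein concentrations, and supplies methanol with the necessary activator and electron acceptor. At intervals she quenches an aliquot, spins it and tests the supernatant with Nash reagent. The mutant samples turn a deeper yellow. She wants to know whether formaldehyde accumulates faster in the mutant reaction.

Readings like these arise when enzymes make formaldehyde faster than the mixture consumes it. The surplus reacts with Nash reagent to give a yellow product.

With intact cultures, such a signal is ambiguous. Cells can release extra formaldehyde because they are overloaded or because they retain metabolites poorly, so a claim of internal buildup requires assaying lysed pellets alongside viability. This student's reactions, however, contain soluble extract. No cell envelope divides the formaldehyde into two pools, and the supernatant represents the liquid in which the enzymes worked.

She should therefore continue with the ordinary analysis. She prepares fresh standards in quenched reaction buffer, develops them alongside the samples, and reads absorbance at 412 nm. After subtracting controls without methanol, she plots concentration against time and divides each initial slope by the protein concentration.

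A reproducibly steeper slope across independent extracts shows faster net accumulation in the mutant reaction. That answers her question, and she should report it as a property of the extracts under these assay conditions.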